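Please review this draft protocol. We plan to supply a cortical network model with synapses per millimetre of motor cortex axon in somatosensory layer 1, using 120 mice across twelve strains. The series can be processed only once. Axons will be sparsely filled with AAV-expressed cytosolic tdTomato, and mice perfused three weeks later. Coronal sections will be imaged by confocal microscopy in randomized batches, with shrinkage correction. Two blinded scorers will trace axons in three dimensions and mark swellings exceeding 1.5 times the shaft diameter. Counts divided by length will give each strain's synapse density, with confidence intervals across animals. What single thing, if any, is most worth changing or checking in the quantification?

The model needs synapses per millimetre, while the protocol measures swellings per millimetre, so I need to work out what could separate the two. The denominator looks sound, since three-dimensional tracing avoids foreshortening and shrinkage is corrected. Randomized batches and blinding deal with processing drift and scorer expectation, and about ten mice per strain, with intervals across animals, is sensible replication.

The numerator troubles me more. Cytosolic tdTomato reports axonal volume. A swelling can hold a mitochondrion without making a synapse, a synapse can sit on a barely thickened shaft, and one bouton can contact several spines, though results differ between labs on how far swelling counts depart from synapse counts. Small boutons on stalks may also be missed. These errors run in opposite directions, but I have no reason to expect them to cancel. Moreover, many of these shafts are near or below the confocal resolution limit, so the 1.5-fold threshold depends partly on blur and brightness.

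Would two scorers or 120 mice rescue this? Both scorers could agree perfectly and share the same bias, and more animals would only narrow the interval around the wrong value. A constant bias might be tolerable for ranking strains, but the model will use the absolute number. Strains could also differ in bouton size, which would masquerade as a difference in density.

I therefore need a measured conversion from swellings to synapses. Synaptic immunostaining would help, but in dense layer 1 neuropil, confocal overlap can assign a neighbour's puncta to the labelled axon. Serial electron microscopy resolves both shaft synapses and multiple contacts, though it needs suitable fixation, which must be arranged before a series that can be processed only once.

The main risk is a precise but systematically wrong synapse density. I would first calibrate the swelling count by correlative electron microscopy in a few extra mice from contrasting strains, counting every synapse along the same traced segments, including between swellings, and carry that conversion and its uncertainty into the model.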